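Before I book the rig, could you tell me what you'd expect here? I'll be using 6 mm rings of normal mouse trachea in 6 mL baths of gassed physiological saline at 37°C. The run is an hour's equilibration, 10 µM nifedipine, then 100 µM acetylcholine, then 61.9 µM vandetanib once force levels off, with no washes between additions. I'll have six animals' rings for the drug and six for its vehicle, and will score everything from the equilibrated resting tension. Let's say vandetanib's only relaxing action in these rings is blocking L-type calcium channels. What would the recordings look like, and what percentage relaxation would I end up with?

Nifedipine at 10 µM should block essentially all L-type channels before vandetanib arrives. Acetylcholine can still contract mouse trachea through calcium release from stores, other entry pathways and calcium sensitization, so a reduced but measurable plateau should remain.

One concern is that nifedipine could lower resting tension, making the equilibrated baseline the wrong zero. The shift would need to be a sizeable fraction of the plateau to matter, and normal mouse trachea has little intrinsic tone. It would also affect both groups alike and change only the denominator, so it could not create a fall after vandetanib.

Plateau fade and solvent effects could resemble relaxation. These should cancel against the vehicle rings, provided solvent concentration and timing match, since both groups have the same nifedipine and acetylcholine exposure.

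The recordings should therefore show a flat baseline, little or no response to nifedipine, a rise to a plateau with acetylcholine, and no further change with vandetanib beyond that seen with vehicle. Relaxation, calculated as 100 × (plateau force − final force) / (plateau force − resting force), should be about 0% after vehicle correction, because vandetanib's only assumed target is already blocked.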